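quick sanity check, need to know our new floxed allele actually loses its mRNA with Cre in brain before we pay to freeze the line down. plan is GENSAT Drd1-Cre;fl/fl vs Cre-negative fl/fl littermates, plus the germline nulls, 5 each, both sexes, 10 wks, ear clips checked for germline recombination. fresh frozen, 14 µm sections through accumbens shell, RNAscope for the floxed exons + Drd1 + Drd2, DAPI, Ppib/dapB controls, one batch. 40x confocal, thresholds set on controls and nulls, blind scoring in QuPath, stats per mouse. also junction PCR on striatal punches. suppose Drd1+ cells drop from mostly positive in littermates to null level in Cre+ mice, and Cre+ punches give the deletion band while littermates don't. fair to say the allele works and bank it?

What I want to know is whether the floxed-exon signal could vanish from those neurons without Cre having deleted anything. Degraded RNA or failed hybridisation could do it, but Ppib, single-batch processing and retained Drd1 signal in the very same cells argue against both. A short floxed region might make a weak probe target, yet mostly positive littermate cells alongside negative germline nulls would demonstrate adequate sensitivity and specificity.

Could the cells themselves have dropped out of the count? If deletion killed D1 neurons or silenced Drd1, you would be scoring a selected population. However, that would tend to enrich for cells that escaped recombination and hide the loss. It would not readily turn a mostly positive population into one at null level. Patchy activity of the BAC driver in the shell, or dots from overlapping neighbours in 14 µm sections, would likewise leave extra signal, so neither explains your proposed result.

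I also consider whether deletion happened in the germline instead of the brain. The ear clips screen for that, and the absence of a deletion band in Cre-negative littermates supports excision that depends on Cre. The punches cannot measure efficiency because they mix cell types, but RNAscope supplies that evidence.

That leaves the driver. Would it matter if Drd1-Cre removed the message from Drd2 cells too? It could do so, since deletion records a cell's whole history of Cre expression, whichever receptor it expresses at ten weeks. For that to spoil your conclusion, though, the design or the claim would have to differ. If neighbouring Drd2 cells were your only normal reference, loss in both populations could make a working allele look ineffective. If you had no nulls, probe background could pass for incomplete deletion. And if you were assigning a behavioural change to D1 neurons, unnoticed loss in D2 neurons could make that attribution wrong.

None of those applies. You are comparing Drd1-positive cells with the same cell type in Cre-negative littermates and germline nulls, processed in one batch, and asking only whether Cre removes the targeted message. Additional loss elsewhere cannot undo that answer.

Given the outcome you describe, it is fair to say that the allele recombines and loses its floxed-exon mRNA in brain. Go ahead as planned and freeze the line down.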